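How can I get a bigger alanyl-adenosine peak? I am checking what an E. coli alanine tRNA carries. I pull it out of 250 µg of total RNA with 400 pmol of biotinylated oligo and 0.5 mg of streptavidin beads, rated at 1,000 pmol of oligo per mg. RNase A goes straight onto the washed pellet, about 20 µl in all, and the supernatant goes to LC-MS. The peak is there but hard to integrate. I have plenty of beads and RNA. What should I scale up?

A quick rerun with double the beads could lose over half your signal and make the tRNA look poorly charged. In such a small on-bead digest, surplus beads add little capture and can reduce product recovery, possibly by hindering digestion.

Start with bead mass = 1.25 × probe amount ÷ rated oligo capacity. That gives the 0.5 mg you already use, so leave it and try 500 µg of RNA in every sample. Evidence across bead types is lacking, so compare half, once and twice that mass in triplicate, keeping the smallest with near-maximal signal.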